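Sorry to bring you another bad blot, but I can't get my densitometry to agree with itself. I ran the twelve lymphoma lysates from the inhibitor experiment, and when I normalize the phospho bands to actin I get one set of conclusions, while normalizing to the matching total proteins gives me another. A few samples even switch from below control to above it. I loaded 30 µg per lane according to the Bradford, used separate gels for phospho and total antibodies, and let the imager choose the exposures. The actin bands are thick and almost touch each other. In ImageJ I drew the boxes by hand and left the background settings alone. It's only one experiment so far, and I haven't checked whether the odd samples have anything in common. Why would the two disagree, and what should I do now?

My best bet is saturated actin, since thick, nearly touching bands stop tracking loading. Separate gels add loading and transfer errors to phospho/total ratios, and uneven boxes or unsubtracted background distort faint bands. The inhibitor could also change the total proteins themselves.

First, check the raw files for saturated pixels and requantify shorter exposures with identical boxes and local background subtraction. Then sort the odd samples by treatment and lane. Clustering by position suggests uneven transfer, while clustering by treatment suggests biology.

Rerun at 10 to 15 µg, with a twofold dilution series of pooled lysate to check linearity. Normalize each membrane to its own total protein stain, then report phospho, total and their ratio. Hold off on conclusions until you have three independent experiments.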